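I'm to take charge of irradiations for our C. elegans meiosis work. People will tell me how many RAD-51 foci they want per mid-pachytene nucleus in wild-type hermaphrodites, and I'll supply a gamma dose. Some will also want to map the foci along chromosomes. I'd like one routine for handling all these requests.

Before anything else, I must measure our own foci per Gy, because the answer changes from one lab to another. I'll give 0, 10 and 30 Gy to worms 22 to 24 hours beyond L4, fix an hour on, and stain them in a single run. About six gonads per dose will do, counted in deconvolved stacks at 0.2 micrometer spacing.

Working from 2.3 breaks per nucleus per Gy would have me underdosing. The gain in mid-pachytene is about 0.7 foci per Gy, giving roughly a dozen in total at 10 Gy and 25 at 30 Gy. What causes the shortfall remains open, so my records will say "foci" and never "breaks."

If our slope resembles 0.7, I'll offer (target − 5) / 0.7 as a first dose, within 10 to 30 Gy. If not, requests get read off our curve. Changing the antibody, age or fixation time will mean recalibrating.

Pushing the dose up also changes where foci lie, and by 60 Gy their preference for the arms is gone. Anyone who needs normal positions will get 30 Gy at most.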